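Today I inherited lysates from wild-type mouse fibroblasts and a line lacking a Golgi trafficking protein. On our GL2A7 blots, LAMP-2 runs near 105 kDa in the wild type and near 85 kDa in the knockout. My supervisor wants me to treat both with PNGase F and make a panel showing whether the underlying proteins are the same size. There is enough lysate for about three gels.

The antibody needs sorting out first. GL2A7 will probably give me two blank digested lanes, because it tends to stop recognizing mouse LAMP-2 after PNGase F. I cannot show convergence with empty lanes.

I will get a cytoplasmic tail antibody, checking its isoform coverage and that it detects deglycosylated mouse LAMP-2. With that reagent, I expect about 390 residues × 0.11 kDa, or 43 kDa, plus a little for O-glycans.

I will split each lysate into a digest and an enzyme-free mock, denatured and incubated identically. The first gel gets the tail antibody. The second gets C54H11, to confirm that LAMP-1 shifted in those tubes. The third gets GL2A7, since not every lab sees the loss and I should check ours.

If GL2A7 detects only the mocks while both other antibodies show shifted bands, it has lost recognition. If the mocks vanish too, I will suspect handling or proteolysis. If the tail antibody puts both digested samples at one height, I can attribute the original gap to N-glycosylation.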